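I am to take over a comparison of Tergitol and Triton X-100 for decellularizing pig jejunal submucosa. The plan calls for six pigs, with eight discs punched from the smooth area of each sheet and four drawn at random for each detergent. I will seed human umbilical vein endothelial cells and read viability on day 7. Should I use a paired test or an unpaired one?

Before choosing, I want to be sure that the pairs would compare detergents fairly. With this tissue, pairing goes wrong when one treatment gets the smooth region and the other gets the wrinkled region, as can happen with two lengthwise strips. Endothelial survival can differ so much between them that the weaker detergent comes out ahead.

Here all eight discs come from the smooth area, and chance decides their detergent. Region therefore cannot line up with treatment. I have no need for extra groups or a different cutting plan.

What the discs do share is a donor, which is the ordinary reason to pair. I will average the four discs per detergent within each pig and subtract the Triton mean from the Tergitol mean. That gives six differences, since discs from one animal are not independent replicates. The day-7 reading also suits the question, because a day-1 ranking can reverse.

I will keep the design, run a paired t test across the six pigs, and report the mean difference and its confidence interval as a result for smooth tissue.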